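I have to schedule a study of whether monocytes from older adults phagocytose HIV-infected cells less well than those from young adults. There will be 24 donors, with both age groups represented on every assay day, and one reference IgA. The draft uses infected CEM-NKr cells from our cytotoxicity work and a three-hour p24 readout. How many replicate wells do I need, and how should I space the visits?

Day-to-day drift would normally top my list, but running both age groups each day keeps it from masquerading as an age effect.

Replication assumes that there is a signal, and mine depends on a target validated for touching rather than swallowing. If an object is beyond what any of the phagocytes can enclose, strong and weak ones all score zero. CEM cells outsize monocytes, so I could collect beautifully tight replicates and wrongly report that age makes no difference.

This line can give no measurable uptake by primary monocytes, with size the probable reason. Not every lab finds that, so before booking anyone I will run it against primary CD4+ T cells, in triplicate, with a few monocyte donors and an isotype control. The variation in that pilot will set my well and donor numbers.

Meanwhile, I will draw up the calendar around the smaller primary targets, which need only be 10–40% p24-positive. Allowing 48 hours for phytohemagglutinin activation and three to four days after infection, I must start each batch five to six days before its donor visits.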